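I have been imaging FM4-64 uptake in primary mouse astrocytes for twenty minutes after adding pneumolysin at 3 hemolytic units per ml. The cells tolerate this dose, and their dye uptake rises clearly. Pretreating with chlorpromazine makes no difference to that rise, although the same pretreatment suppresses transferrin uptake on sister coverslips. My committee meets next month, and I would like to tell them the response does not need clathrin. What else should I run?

Your priority is to measure damage on coverslips receiving both agents. Chlorpromazine can make an otherwise tolerated pneumolysin dose cytotoxic, and its inhibition can then vanish. Your transferrin coverslips cannot reveal that. The evidence is narrow and the mechanism unsettled, so find the limit in your own astrocytes.

1. Try 0.25, 0.5, 1, 2 and 3 units per ml, each with parallel vehicle, chlorpromazine, toxin and combination groups.

2. Count propidium iodide-positive nuclei over total nuclei during those twenty minutes, using matched coverslips if the dyes overlap spectrally.

3. Work where uptake is stimulated, staining stays below roughly 5%, and chlorpromazine adds no injury. Abandon the drug if no such dose exists.

4. Divide each trace by its starting value. Then divide toxin by vehicle and combination by chlorpromazine alone, and compare curve areas within each experiment.

5. Cross-check with dynasore and potassium depletion, verifying activity and damage for each.

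If inhibition appears at low doses and disappears only as staining climbs, your present result cannot support clathrin independence.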